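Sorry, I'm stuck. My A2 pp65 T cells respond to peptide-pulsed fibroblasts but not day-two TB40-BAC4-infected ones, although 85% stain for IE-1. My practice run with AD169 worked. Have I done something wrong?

Probably not. This looks like viral immune evasion, since your peptide control shows that the T cells work and 85% IE-1 shows a good infection. TB40-BAC4 lacks US2 to US6, where the BAC cassette sits, but retains US11, which degrades HLA-A2 efficiently. That may be enough to leave pp65 responses at background when T cells are first added on day two. AD169 has evasion genes too, but its pp65-rich dense bodies deliver much more antigen before they act, which probably explains your practice run. TB40 results vary between labs, so check timing, dose and T cell sensitivity in your own system.

These are the causes I'd consider, likeliest first:

1. Too little A2 is presenting antigen by day two. Try adding T cells 6 to 24 hours after infection to catch incoming pp65 before A2 falls, or add them at infection and collect supernatant at 24 and 48 hours. Don't count on IFN-gamma pretreatment, as the response can stay at background despite it.

2. Your stock delivers too little pp65. IE-1 staining doesn't measure this, so stain for nuclear pp65 a few hours after infection alongside AD169. If it's weak, raise the MOI. New pp65 accumulates by 72 to 96 hours, but evasion continues, so waiting may not help.

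3. Your T cells need more antigen than infection provides, which a saturating peptide pulse would hide. Titrate peptide from 1 µM to 1 pM, and try a more sensitive line if the response fades by about 10 nM.

For the next run, compare both viruses at an MOI of 3 to 5, staggering infections so that 0, 6, 24 and 48 hour targets meet the same T cells on one day. Include mock cells, stain each condition for surface A2 with BB7.2, and peptide-pulse a duplicate well. Block with human serum before staining, because CMV's Fc receptors can bind antibodies. For ELISA, run the unpulsed day-two TB40 supernatants undiluted. If your fibroblasts carry HLA-C*07:02, an IE-1 clone restricted by it is a useful positive control, since that allotype largely resists US11.

Low A2 with weak rescue by peptide points to evasion, while preserved A2 with full rescue suggests limited antigen. If no time point works, ask for a matched TB40 derivative that also lacks US11 to test its role, or use AD169 if you only need fibroblast targets, without assuming the results hold for clinical-like strains.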